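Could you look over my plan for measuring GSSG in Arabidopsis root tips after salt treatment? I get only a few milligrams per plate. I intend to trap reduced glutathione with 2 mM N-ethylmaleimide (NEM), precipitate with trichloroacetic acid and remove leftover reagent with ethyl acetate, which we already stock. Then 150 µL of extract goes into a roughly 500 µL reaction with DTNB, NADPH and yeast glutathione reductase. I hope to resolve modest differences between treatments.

Your readout is an enzyme's speed, so anything inhibitory in the extract looks like missing GSSG. At 30% extract, an ethyl acetate wash can eliminate most of the rate, probably because solvent remains dissolved in the water. Chloroform loses over half, and even dichloromethane loses about half. No calibration can give that signal back.

Buy 1-octanol instead. It is almost insoluble in water and leaves roughly 95% of the activity.

1. Mix 150 µL of acid supernatant with 750 µL of octanol for two minutes.
2. Centrifuge at 10,000 × g for 30 seconds and remove the octanol, which floats.
3. Do three rounds altogether, leaving under 1% of the NEM. You need no drying step.
4. Bring the aqueous phase to pH 7.4 and assay it alongside blanks and standards prepared identically.

I cannot vouch for performance in roots, so first run replicate extracts with and without a GSSG spike. Also confirm that a fully processed standard runs nearly as fast as an untreated one. Evaporating the ethyl acetate might work, but would need that same test.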